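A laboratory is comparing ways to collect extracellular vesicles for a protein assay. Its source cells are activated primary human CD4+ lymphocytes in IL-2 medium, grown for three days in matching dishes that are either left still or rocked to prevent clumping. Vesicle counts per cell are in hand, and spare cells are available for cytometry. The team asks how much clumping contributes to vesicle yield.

Suppose yield equals a contact factor times an activation factor. Then log2(rocked yield / still yield) = log2(contact ratio) + log2(activation ratio). Crediting clumping alone assumes that the last term is zero. Yet rocking can reduce surface CD25 and ICAM-1 despite IL-2, suggesting a negative term.

Therefore, stain both at the split, day two and collection, and calculate each donor's log2(rocked intensity / still intensity) across live singlets. Negative values flag entangled effects of motion, contact and activation, without supplying a correction factor. Evidence is slim and mixed across labs, so verify the decline locally.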